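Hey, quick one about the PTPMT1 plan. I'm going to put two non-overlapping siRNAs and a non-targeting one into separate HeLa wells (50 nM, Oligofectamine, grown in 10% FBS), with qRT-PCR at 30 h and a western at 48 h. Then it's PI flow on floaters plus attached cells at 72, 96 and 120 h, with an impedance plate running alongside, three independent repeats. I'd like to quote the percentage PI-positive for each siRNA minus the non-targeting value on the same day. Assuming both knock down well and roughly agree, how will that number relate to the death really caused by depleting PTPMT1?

The subtraction depends on the non-targeting wells being a fair measure of the death you'd get anyway, since lipid, 50 nM siRNA and up to five days in culture can each kill some HeLa cells. Here they should be. They get the same reagent and RNA dose and are read on the same day, and Oligofectamine is usually fairly gentle on HeLa. What that control can't capture is toxicity peculiar to one sequence, but two non-overlapping siRNAs would have to cause similar off-target death on a similar schedule to fool you. With good knockdown and agreement between them, PTPMT1 loss is much the likelier cause.

There is a small arithmetic effect, because cells that die from background causes can't also be counted as killed by knockdown. For illustration, if the control is 8% positive and the knockdown 60%, you'd quote 52 points, whereas the share of otherwise surviving cells killed is 52/92, or about 57%. That errs slightly on the low side and wouldn't alter your conclusion. It would take a high background to open a large gap, and you'd see that directly in your control values.

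Collecting the floaters avoids the main way of undercounting dead cells, and the three time points should catch death that develops slowly after the protein falls. The impedance traces will give you an independent view of the timing, though they also reflect growth and attachment, so they needn't match the percentages.

So your number should be a good estimate of the extra death caused by depleting PTPMT1 at each time point. Go ahead and quote it as percentage points of PI-positive cells above the non-targeting control, separately for each siRNA, with the spread across your three repeats and the control values alongside.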